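A genome analyst would naturally assume that a sequence worth counting is reasonably long and matches one location. But when mobile elements called SVAs carry neighbouring DNA to new sites, the cargo can be tiny, or shared with sibling insertions. Requiring length and uniqueness therefore undercounts real events.

Protein blots invite a similar assumption. The junction protein claudin-23 can run at several times its predicted size in colon cells, probably because it stays in assemblies. Trim the membrane to the expected position and the protein seems absent. In each case, a boundary drawn around familiar examples hides a whole class of real ones.

**Exercise**

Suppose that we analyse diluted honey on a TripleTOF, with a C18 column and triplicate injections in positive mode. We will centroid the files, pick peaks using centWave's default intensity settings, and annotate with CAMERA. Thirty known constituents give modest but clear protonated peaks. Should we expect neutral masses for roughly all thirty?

**Solution**

Signals must clear a fixed bar before anything examines them, so the losses will concentrate among those least like a textbook peak. The length limit and the trimmed membrane correspond to `prefilter = c(3, 100)`, which rejects traces lacking three scans at intensity 100 or above. Weak adducts and fragments are the short cargo. Unlike a missing band, their absence is inconspicuous, because the protonated ion usually survives. CAMERA, however, cannot calculate a mass from that ion alone.

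Expect most constituents in the peak table, but considerably fewer masses. On centroided TripleTOF data the default can remove most companions, although the loss in honey needs measuring. List the known constituents' companions from raw spectra, including early eluters, and process with `prefilter = c(0, 0)` before comparing with the default. Group by retention time, avoid strict peak-shape correlation, and tighten settings only while the listed companions remain together.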